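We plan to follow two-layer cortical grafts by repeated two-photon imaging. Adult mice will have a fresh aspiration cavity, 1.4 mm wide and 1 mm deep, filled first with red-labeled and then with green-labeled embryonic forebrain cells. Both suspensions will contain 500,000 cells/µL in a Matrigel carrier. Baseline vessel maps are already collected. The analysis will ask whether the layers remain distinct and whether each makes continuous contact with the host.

Both layers will start with Matrigel and medium at 1:4. Stacking layers invites a stiffer mix, yet 1:2 and 1:3 tend to produce variable grafts and border gaps that we could mistake for poor cellular integration. Although 1:4 probably falls short of the conventional 3-4 mg/mL protein, it sets and holds densely packed cells in a cavity.

Once rinsing has stopped the bleeding, we will deliver half of the 1.54 µL cavity volume as cold suspension and wait 20-30 minutes. We will then add the second half, top up for absorption, and allow 10-30 minutes before fitting the window.

The ratio rests on little evidence, and experience elsewhere is mixed. We will therefore first image pilot animals at 1:3, 1:4 and 1:5, using one lot of recorded protein content. Day 14 endpoints will be area, variability, cell distribution, layer separation and wall contact. Vessel density against the opposite hemisphere will be a separate endpoint, since 1:5 may yield smaller grafts with more vessels. Gaps around a set graft will prompt testing less Matrigel.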